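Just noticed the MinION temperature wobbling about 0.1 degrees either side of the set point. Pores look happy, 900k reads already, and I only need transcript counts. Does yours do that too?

A wobble of 0.1 degrees either side of the set point is normal for a MinION. It's just the temperature control making small corrections, and it won't affect your transcript counts. With happy pores and 900k reads already, leave it running.

Temperature would only deserve attention if it drifted a degree or two from target and stayed there, especially with translocation speed moving too. In that case, clear the vents and move the device away from sunlight or the laptop exhaust.

You can stop when you reach your planned depth or the yield curve flattens. Around a million reads generally serves well for abundant and moderately expressed genes, while rare transcripts and isoform comparisons benefit from everything the cell will give.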